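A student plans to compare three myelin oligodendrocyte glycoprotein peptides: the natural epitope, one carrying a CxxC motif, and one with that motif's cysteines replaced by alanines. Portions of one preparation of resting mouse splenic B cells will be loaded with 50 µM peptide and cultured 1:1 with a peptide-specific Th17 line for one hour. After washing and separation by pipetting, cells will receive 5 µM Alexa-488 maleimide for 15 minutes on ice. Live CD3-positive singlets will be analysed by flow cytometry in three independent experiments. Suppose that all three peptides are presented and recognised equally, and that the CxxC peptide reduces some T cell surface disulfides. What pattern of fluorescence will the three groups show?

Alexa-488 maleimide is largely membrane-impermeant, so on live, chilled cells it reports accessible surface thiols. Reducing a disulfide creates up to two new labelling sites. All groups share the same B cell preparation and equal recognition, so basal thiols and changes caused by activation should be comparable.

One contribution does not cancel: the CxxC peptide carries cysteines that the alanine control lacks, and these could take up dye themselves. To mimic reduction, however, enough peptide would have to remain on the measured T cells, still reduced, to rival the new protein thiols. Washing removes free peptide, and most presented peptide stays on B cells, which the CD3 and singlet gates largely exclude. T cells can acquire some peptide–MHC, but probably little relative to their surface thiol pool, and motifs that have reduced a disulfide are themselves oxidised and unreactive unless regenerated. This is likely to be a minor addition.

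Reoxidation during handling could also erase new thiols, but prompt washing and labelling on ice should limit that loss. It would tend to shrink the difference without reversing it.

The expected pattern is therefore highest fluorescence with the CxxC peptide, and lower, approximately equal fluorescence with the natural and alanine-substituted peptides. Both controls will be clearly above unstained cells because T cells already carry free surface thiols. The CxxC shift may be modest, since only some disulfides are reduced against that background.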